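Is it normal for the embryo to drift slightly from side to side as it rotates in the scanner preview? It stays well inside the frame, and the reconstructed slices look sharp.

Yes, that's normal. An embryo sitting slightly off the rotation axis travels in a small circle, which looks like a smooth side-to-side movement in the preview. Reconstruction handles this as long as the specimen stays in view and the axis position is set correctly, and your sharp slices suggest that it is.

Carry on scanning as you are. Closer centring is only worthwhile if you want to increase the magnification, in which case preview a full turn first to check that nothing leaves the frame. I'd only remount if the movement became jerky or the embryo failed to return to its starting position after 360 degrees, since either suggests a loose block.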